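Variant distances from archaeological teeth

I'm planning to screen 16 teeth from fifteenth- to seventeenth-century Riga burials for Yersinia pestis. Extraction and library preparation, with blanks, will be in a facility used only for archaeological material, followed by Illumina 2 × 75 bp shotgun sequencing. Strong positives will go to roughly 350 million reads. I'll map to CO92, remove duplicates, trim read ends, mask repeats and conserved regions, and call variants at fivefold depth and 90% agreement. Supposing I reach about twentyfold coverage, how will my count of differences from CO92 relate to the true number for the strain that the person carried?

Your count should be close to the true number of single-base differences, but a little lower. It will be essentially the true count for the part of the genome you can call.

At twentyfold mean coverage, most unique positions will clear the fivefold threshold, even with the uneven coverage of ancient libraries. You will miss variants in masked regions and thinly covered patches, plus a few where damaged or stray reads pull agreement below 90%. As a rough estimate, expect to recover around nine-tenths of the substitutions, depending on the size of your mask. Insertions, deletions and rearrangements need separate analysis.

The natural worry is that ancient DNA damage will inflate the count, since cytosine deamination produces C-to-T and G-to-A changes and the real differences number only in the low hundreds or fewer. However, this damage is concentrated at the read ends you are trimming, and it strikes molecules independently. After duplicate removal, a false call at minimum depth would require all five molecules to show the same error. Even at a residual error rate of 1%, that is roughly one chance in ten billion per site, which is negligible across 4.6 million bases. Reads from soil relatives mostly land in the conserved regions you mask, and elsewhere they would rarely reach 90% against genuine coverage.

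Report the count together with the number of callable bases, and compare strains over positions called in all of them.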